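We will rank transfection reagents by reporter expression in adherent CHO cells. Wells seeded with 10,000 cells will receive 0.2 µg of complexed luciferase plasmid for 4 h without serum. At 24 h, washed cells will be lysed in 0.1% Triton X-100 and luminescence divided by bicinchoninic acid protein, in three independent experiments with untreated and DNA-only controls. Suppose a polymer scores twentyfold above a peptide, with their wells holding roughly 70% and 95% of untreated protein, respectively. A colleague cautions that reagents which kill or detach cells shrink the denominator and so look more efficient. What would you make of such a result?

Let's imagine our ranking turns out wrong despite clean controls, and work backwards. Untreated and DNA-only wells contain no reagent, so they cannot show what a reagent does to either half of our ratio.

We can start with the denominator, as our colleague suggests. Dividing by 0.70 rather than 0.95 favours the polymer by about 1.36-fold. If we remove that entirely, twentyfold becomes about 15-fold in raw light per well. To create the whole difference, the polymer wells would need to hold only about 5% of untreated protein, and we measured 70%. Detached cells also take their luciferase with them in the wash, so some of that normalisation is legitimate.

Could leftover reagent distort the assays instead? Some polymers and peptides react in the bicinchoninic acid assay, but we apply small amounts, wash the cells and read protein values in a sensible range. Any error there also leaves the raw light difference untouched. To erase that difference, residual peptide would have to suppress luciferase recovery or activity by over 90% after washing and dilution, which is unlikely with nothing pointing to it.

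So we should accept that the polymer gives substantially more reporter expression under these conditions. We would report about twentyfold per unit protein and about 15-fold per well, alongside its roughly 30% loss of protein, compared with 5% for the peptide. That loss suggests some toxicity or slowed growth and may matter when choosing a reagent, but it does not overturn the ranking.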